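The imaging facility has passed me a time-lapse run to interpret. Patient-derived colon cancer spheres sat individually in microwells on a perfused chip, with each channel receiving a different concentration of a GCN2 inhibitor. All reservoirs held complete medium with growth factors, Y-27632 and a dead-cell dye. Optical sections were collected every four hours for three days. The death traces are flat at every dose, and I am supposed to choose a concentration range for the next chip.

The next chip should carry vehicle and drug, each with and without Y-27632, from separate reservoirs. That survival supplement can suppress the core death caused by GCN2 inhibition, and extra doses or frames cannot identify interference common to every channel. Support for this is limited and varies between labs, so the chip must test it here.

After three days of compaction, I'll flush the channels, start the four feeds, and watch that withdrawal alone preserves viability, size and compactness. The feed can stay rich because dense spheres generate internal nutrient shortages.

At 72 hours I'll add a live stain and calculate dead-dye signal for core and rim as integrated density − (object area × mean background). An increase over matched vehicle confined to supplement-free channels means masking. Cleaved PARP staining will check for apoptosis.

I also need TP53 status and responsive wild-type spheres, as mutants may escape regardless. If traces remain flat, my activity check is blockade of starvation-induced ATF4. A low-glutamine channel would be exploratory, given conflicting reports of killing and protection.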